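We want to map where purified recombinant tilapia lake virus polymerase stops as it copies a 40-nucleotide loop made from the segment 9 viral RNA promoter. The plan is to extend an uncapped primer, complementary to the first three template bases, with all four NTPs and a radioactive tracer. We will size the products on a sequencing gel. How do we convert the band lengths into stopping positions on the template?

Each band is a primer plus the nucleotides added before synthesis stopped. If a primer of length P pairs with the first m template bases, copying through base n adds n − m nucleotides. A product of length L therefore maps to n = L − P + m.

Any overlap satisfies this arithmetic, but the primer must first extend, and yours is liable to leave nothing to map. With this polymerase, an uncapped three-match primer extends weakly in ATP and UTP and gives no detectable product in all four NTPs. A two-match primer works in both. This rests on repeated, unquantified bands from one primer pair, so run both primers in both mixes on your first gel.

Setting m = 2 with a 9-mer gives n = L − 7. Expect some read-through in the partial mix. Also expect two long products in the full mix, whose identities remain unconfirmed, so length alone cannot assign them.

Build the map with the two-match primer, and leave those two bands unassigned until you have identified them independently.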